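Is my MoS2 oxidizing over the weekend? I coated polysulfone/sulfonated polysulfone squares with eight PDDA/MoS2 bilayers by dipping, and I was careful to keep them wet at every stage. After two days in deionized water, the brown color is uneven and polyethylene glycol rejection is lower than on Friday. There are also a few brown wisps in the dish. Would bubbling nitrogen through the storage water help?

Best answer: Those wisps are probably your coating, and nitrogen will not hold it on. Look for bare patches before pursuing oxidation. Fresh multilayers that are never dried can separate from this support despite the attraction between their charges.

Make new squares and put them in a 60 °C oven for 10 minutes between the final rinse and the storage dish. The likely benefit is closer contact with the support. Take them out on time, because complete dehydration ruins the support's permeability.

You should keep a bit over half your permeability with PDDA, or about four fifths with a size-matched nanosheet polycation such as PDDA-functionalized reduced graphene oxide. Work out volume/(area × time × pressure) with and without the oven step, including uncoated squares. Whatever decline the support cannot explain may be restacking.

This fix rests on visual evidence at a single drying condition, so leave heated and unheated squares in separate dishes next weekend. Check for wisps, repeat the steady-state rejection measurement, and use the least drying that keeps the film in place.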